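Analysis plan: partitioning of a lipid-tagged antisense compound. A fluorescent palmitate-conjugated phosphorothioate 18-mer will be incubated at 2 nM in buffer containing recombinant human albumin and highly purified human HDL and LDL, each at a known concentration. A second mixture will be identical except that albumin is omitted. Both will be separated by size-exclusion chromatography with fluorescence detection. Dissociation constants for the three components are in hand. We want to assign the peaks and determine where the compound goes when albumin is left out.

Assigning a peak by size becomes unsafe when a sample holds other binders of similar size. In plasma, proteins such as histidine-rich glycoprotein bind the phosphorothioate backbone tightly and elute near albumin, so a 60–80 kDa peak can persist without albumin. These mixtures contain only the three listed components, and albumin is the only one of that size. We will therefore assign peaks by elution position in the usual way.

1. We will run each component alone, following absorbance at 280 nm, to set the albumin, HDL and LDL windows.

2. We will run the probe in buffer alone to locate unbound material and check that it separates from those windows.

3. We will inject both equilibrated mixtures in replicate, subtract the matching probe-free blanks and integrate fluorescence in each window. Bound signal at 60–80 kDa will be reported as albumin-bound.

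4. We will calculate expected shares for comparison. Each component receives a weight w = C/Kd, where C is its molar concentration of binding sites. With sites in large excess over probe, its share is approximately w/(1 + Σw), and the free share is 1/(1 + Σw).

5. We will repeat the calculation without the albumin term. The other concentrations are fixed by our recipe and need no adjustment. We expect the 60–80 kDa peak to disappear and the bound compound to divide between HDL and LDL in proportion to their weights.

6. We will compare injected and recovered fluorescence. Complexes that dissociate quickly can come apart on the column, so any excess free probe or tailing will be reported alongside the shares.

The result will be the percentage of recovered signal in each window, with and without albumin, and its spread across replicates. A shift to the larger peaks will be read as transfer to lipoproteins in this mixture.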